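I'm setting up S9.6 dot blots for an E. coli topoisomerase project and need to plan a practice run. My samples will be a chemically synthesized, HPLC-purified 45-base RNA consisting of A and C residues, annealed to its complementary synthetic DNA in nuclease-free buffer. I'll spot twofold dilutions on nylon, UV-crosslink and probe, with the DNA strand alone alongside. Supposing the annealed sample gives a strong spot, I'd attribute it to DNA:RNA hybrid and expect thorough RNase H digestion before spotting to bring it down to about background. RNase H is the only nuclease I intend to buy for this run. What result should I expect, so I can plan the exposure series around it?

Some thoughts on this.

My first concern with S9.6 is that it also binds double-stranded RNA, which would leave a signal that RNase H cannot remove. Here, though, the RNA contains only A and C, so it has no ordinary way to pair with itself. Chemical synthesis also avoids the antisense products that in vitro transcription can generate, and there is no cellular RNA present. That leaves little reason to buy RNase III or T1.

Next I wonder whether the DNA-only spot fairly represents what remains after digestion. The digest will contain the same G- and T-rich DNA, plus short RNA fragments, enzyme and buffer. That DNA might fold or stick to antibody, depending on its sequence, but the DNA-only spot would reveal this at matched loading. The fragments should mostly be too short to stay annealed, and any excess intact RNA should be a poor S9.6 ligand. Salt or protein could alter retention on nylon somewhat, but I doubt that would erase a strong spot by itself.

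Could the hybrid resist digestion? An unmodified 45-base-pair hybrid is a good RNase H substrate in the supplied magnesium-containing buffer, and digestion comes before crosslinking, so UV damage cannot protect it. S9.6 does have sequence preferences, but a strong starting spot would already have settled that worry.

I would go ahead as planned with RNase H alone. I am quite confident that the annealed sample will give a signal that declines along the dilution series, and that the digested sample will fall to about the DNA-only background. I would start with exposures of a few seconds to keep the strongest hybrid spot unsaturated, then extend to a few minutes, expecting the digested and DNA-only spots to remain blank or similarly faint.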